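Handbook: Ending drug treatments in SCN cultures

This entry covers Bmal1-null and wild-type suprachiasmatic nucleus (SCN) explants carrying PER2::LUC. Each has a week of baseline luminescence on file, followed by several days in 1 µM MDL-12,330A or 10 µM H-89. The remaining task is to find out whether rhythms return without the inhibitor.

The usual single medium change restores wild types but leaves most mutants arrhythmic, so it underestimates recovery.

1. Transfer inserts to drug-free luciferin medium and record for three to seven days, since one peak proves nothing.
2. Transfer them again, because mutants usually restart only after a second washout, even with reversible H-89.
3. Record for another week before declaring lasting suppression, since irregular rhythms take several cycles to recognize.
4. Report the fraction recovering after each change. Evidence is limited and these timings are suggestions, so your counts provide the check.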